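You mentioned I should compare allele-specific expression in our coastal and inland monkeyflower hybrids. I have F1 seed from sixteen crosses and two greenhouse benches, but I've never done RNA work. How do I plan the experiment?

I'd grow three F1 plants per cross, giving 48 libraries, with every cross on both benches and positions randomised. Sow spares and confirm hybrids by genotyping. Add three plants per parental line if you want trans effects as well as cis.

Harvest the same leaf pair at the same developmental stage, within a two-hour morning window, straight into liquid nitrogen. Alleles can respond differently to light and time of day even within that window, so collect in three rounds, one plant per cross in random order, recording each time. Use a plant RNA kit with DNase, practising on spares first. Send a facility about 1 µg each, with RIN above 7, for stranded poly(A) libraries and 30 million 150-base read pairs.

Sequence parental DNA to about 20x to assign alleles. Align with STAR using WASP filtering to limit reference bias, count with ASEReadCounter, and test with a beta-binomial model that accounts for cross, bench and collection time. Take two crosses through everything before committing the rest.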